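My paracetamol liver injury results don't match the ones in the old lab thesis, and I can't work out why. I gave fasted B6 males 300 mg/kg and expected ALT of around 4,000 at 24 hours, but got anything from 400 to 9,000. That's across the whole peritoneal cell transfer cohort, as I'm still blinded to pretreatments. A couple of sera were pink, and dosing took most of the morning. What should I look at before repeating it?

My best bet is the long dosing window. Liver glutathione changes with both fasting duration and time of day, so early and late mice can respond quite differently. However, your range spans the thesis value and pools all pretreatments, so some of the spread may be the effect you're looking for.

Does the protocol use clodronate liposomes to make room for the transferred cells? Even a small i.p. dose removes most Kupffer cells within a day, which can change paracetamol injury. Monocytes refill the liver, but whether the replacements respond differently is uncertain. If it does, stain liver for F4/80 and TIM4 in mice given liposomes alone, at your usual challenge time. Normal numbers with fewer TIM4-positive cells indicate replacement. Judge the transfer against depleted mice given no cells.

Before unblinding, plot ALT against dosing order and cage, mark the pink sera, and write down any exclusion rules. Then work through these.

1. A trend with dosing order suggests timing. Next time, give every mouse the same fast, usually 12 to 16 hours, in a clean cage without crumbs. Dose within 30 minutes with groups interleaved, and return food at a fixed interval.
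2. Paracetamol crystallises as it cools, so suspect this if late mice had low ALT. Make it fresh at 15 mg/ml in warm saline, hold it at 37 to 40 °C, and check it is clear before giving 20 ml/kg.
3. Scattered low values suggest injections into gut, fat or skin. Use one practised injector and record doubtful injections.
4. The assay may be out of range, since these values exceed most kits' limits. Rerun high samples at 1:20 and 1:50 and check they agree. Mild haemolysis can interfere, but won't explain thousands of units.

The best independent check is centrilobular necrosis on H&E, scored blind. If it tracks ALT, the variation is real injury, whereas a mismatch points to the sera or assay.

Then unblind, or ask a colleague to report the spread within coded groups. If controls cluster and pretreatments explain the range, you may have nothing to fix. If controls are tight but far from 4,000, compare substrain, age, diet and vehicle with the thesis. C57BL/6N mice are more susceptible than 6J, and DMSO is protective.

If controls are still scattered, pilot the tightened protocol in about five mice without pretreatment before committing another transfer cohort.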